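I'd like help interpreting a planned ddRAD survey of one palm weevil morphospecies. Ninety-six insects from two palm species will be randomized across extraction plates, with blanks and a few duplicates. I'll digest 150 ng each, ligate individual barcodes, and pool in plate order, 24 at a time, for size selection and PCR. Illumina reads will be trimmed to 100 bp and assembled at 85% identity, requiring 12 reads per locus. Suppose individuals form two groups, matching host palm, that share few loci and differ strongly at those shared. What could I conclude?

Groups that share few ddRAD loci can arise when pools are size-selected slightly differently and so recover different fragments. For that to explain your result, host palm would have to line up with pool. You randomize insects before pooling in plate order, so each pool of 24 should contain both hosts. A batch effect would group insects by pool, whereas your split follows host across pools.

The strong differences at shared loci point the same way, since size selection changes which loci are recovered without changing their sequences. Real divergence explains both observations, because accumulated mutations alter restriction sites as well as the sequence between them.

You could conclude that the morphospecies contains two deeply diverged, host-associated lineages that are good candidates for cryptic species. Where they occur together without intermediates, that is strong evidence of reproductive isolation, although it would not show that host use caused the split. Assemble each lineage separately for within-group analyses, and re-examine the vouchers for diagnostic characters.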